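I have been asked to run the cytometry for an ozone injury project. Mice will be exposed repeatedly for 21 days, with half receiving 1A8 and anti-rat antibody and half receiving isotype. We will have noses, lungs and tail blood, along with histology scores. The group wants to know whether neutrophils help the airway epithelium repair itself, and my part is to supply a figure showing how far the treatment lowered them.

My figure has to show which neutrophils disappeared, and when. Nasal neutrophils include Siglec-F+ and Siglec-F− cells, and extended dosing can hold down the first group while affecting the second erratically. If they started equally abundant, a 50% overall loss could mean half of each or all of one. Those would be different tests of repair. Tail blood cannot settle this, because the Siglec-F+ cells sit almost entirely outside vessels.

1. I will collect treated and ozone-exposed isotype mice on days 7, 14 and 21, add naive mice for a baseline, and keep lungs separate from noses.

2. Shortly before euthanasia, I will inject fluorescent anti-CD45 intravenously. This matters especially in lung, where about half the Siglec-F− neutrophils may be intravascular.

3. I will stain surface markers, then fix, permeabilise and stain Ly6G inside the cells, since 1A8 covers the surface epitope.

4. I will gate live, single, CD11b+ Ly6G+ leukocytes lacking the intravenous label, then set the Siglec-F boundary with a fluorescence-minus-one control. Eosinophils will be Siglec-F+ Ly6G−. Neither Siglec-F nor CD11c can go in my dump channel.

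5. In controls, I will confirm that the Siglec-F+ neutrophils carry more CXCR2, CD11c and CD49d and less CD62L than the others.

6. I will plot counts and percentages by subset, tissue and day, next to totals. Percent depletion is 100 × (1 − mean treated count / mean same-day control count). Each subset gets its own confidence interval and verdict.

Unchanged repair would not rule out a subset that persisted. Altered repair would implicate the one lost, although the antibody targets both, so I could not assign sole responsibility.

Support for this pattern is thin, reports conflict and the mechanism is unknown. I must measure its direction and size under ozone. If controls contain hardly any Siglec-F+ neutrophils, splitting will add little.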